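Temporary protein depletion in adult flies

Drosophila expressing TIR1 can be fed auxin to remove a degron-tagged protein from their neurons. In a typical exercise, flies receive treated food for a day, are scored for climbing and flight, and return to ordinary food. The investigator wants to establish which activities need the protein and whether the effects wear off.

Scores taken at the food change cannot settle this. Each behaviour may lag protein loss by a different interval, and depletion can outlast feeding, so an intact ability may fail while another recovers. First determine each behaviour's onset under continuous auxin in flies of matching age. Next measure how long protein stays low after the pulse. Wherever total depletion exceeds a behaviour's delay, anticipate possible decline. Test both activities against untreated siblings at withdrawal and daily for at least two days. This reasoning comes from worms, so establish fly timings directly.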